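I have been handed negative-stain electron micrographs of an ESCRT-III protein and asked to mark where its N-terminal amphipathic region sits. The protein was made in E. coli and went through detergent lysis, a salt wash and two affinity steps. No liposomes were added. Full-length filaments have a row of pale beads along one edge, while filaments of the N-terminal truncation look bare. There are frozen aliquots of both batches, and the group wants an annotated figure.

The usual approach is to average both sets of images and call the difference the missing region, but that difference also includes anything the region was holding. An amphipathic helix could have picked up bacterial lipid during lysis. Salt would not break that hydrophobic contact, and neither detergent lysis nor columns guarantee removal. Lipid on repeating sites would even average into convincing density. What I need most is a chemical test of both batches.

1. I will inspect the raw images for merged or variable beads, and compare their rough volume with the deleted region's, at 1.2 nm³ per kDa. Stain distorts size, so this is only a clue.
2. I will extract each batch and a buffer blank with chloroform and methanol. Mass spectrometry should cover phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, plus our detergent, which might also form beads.
3. I will assay phosphorus in the washed organic phase, so that nucleotide does not count. A lipid spike will give the recovery, and standards will give the detection limit. From these I can calculate r, the moles of phospholipid per mole of protein.
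4. If I find lipid, I will wash resin-bound protein with CHAPS while it still has its tag, remove the CHAPS, measure r again and confirm that the protein still assembles.
5. I will make new grids before and after adding lipid back. Beads that leave intact filaments and then return would strongly support lipid.
6. If we later compare membrane binding, I will require low, similar r in both constructs and check whether stripping shifts the affinity.

The evidence for such carryover in septins comes only from images and deletions, so I cannot assume the answer for our protein. Sensitive negative assays and beads of fixed, appropriate size would favor protein. Until then, I will leave the beads unassigned.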